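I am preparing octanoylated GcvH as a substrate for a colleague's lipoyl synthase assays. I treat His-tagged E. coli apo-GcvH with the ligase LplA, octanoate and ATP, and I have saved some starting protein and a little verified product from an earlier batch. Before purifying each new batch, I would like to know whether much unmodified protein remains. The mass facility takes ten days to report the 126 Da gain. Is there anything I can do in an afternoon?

Yes, you can use a standard 12% SDS gel. The mass gain suggests that nothing would show, but small acidic proteins migrate anomalously, and octanoylation makes this one travel noticeably faster.

Stop a reaction sample in SDS loading buffer at 1× final. Load it beside your starting protein, your verified product and a mixture of the two, running until the mixture splits cleanly. The bottom band of that pair is what you want, and a persistent top band means incomplete conversion. Use known mixtures to learn how little leftover apo protein you can detect.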